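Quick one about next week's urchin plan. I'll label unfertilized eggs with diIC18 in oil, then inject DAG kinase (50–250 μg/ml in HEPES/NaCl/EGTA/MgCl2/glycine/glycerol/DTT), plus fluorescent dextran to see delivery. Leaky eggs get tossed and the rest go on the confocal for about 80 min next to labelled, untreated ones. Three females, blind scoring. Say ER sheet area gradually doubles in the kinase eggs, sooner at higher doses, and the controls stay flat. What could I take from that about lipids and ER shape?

Let's list what separates our groups: the enzyme, a puncture, dextran, and a buffer containing EGTA, glycerol and DTT. Untreated eggs cover only labelling and imaging, so could the injection itself make sheets? If buffer and volume are constant across doses, it can't explain why more kinase acts sooner, and the buffer is heavily diluted in the egg anyway. We should make the dilutions that way and add some buffer-plus-dextran eggs to measure any contribution.

Could we simply be wrecking the ER? Injury and calcium entry typically fragment it or raise a fertilization envelope, usually quickly. Gradual, dose-ordered sheet growth in eggs that retain dextran fits remodelling much better, although we haven't shown that it reverses.

So we could say that the kinase preparation shifts the ER towards sheets in a dose-dependent way. That fits the idea that cone-shaped DAG helps maintain curved membranes and that converting it to phosphatidic acid favours sheets. We haven't measured lipids, though, or separated DAG loss from phosphatidic acid gain. Inactive enzyme would test whether catalysis is needed, and rescue with 1,3-DAG, which the kinase uses poorly, would point to DAG loss while showing that the ER can still form tubules.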